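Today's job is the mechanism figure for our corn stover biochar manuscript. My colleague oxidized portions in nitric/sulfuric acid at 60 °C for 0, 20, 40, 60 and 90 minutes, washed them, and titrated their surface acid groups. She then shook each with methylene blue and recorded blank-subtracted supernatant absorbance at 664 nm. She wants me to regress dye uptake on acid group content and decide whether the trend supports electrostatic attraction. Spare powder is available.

My worry is that a measurement error could grow along the same axis as the acid groups. Longer oxidation can make char shed soluble matter that survives washing. This apparently complexes dissolved dye and can lengthen its peak wavelength by around 35 nm. The harshest samples would then look like better adsorbents, and I could get a convincing slope from an optical effect. Her subtraction deals with light absorbed by the shed matter, but it cannot restore the dye's spectrum.

I don't know that this happens with methylene blue on corn stover char, as the evidence covers few dyes and hardly any variety of char. I need to find out before producing uptake values.

First, I will run every portion in buffer without dye, keeping her pH, dose and shaking time, and note any browning after centrifugation.

Second, and most important, I will scan those liquids alongside repeat dye supernatants and dye-only controls. Each background-corrected band has to reproduce the control's maximum and profile within replicate variation. I'll compare similar concentrations, because methylene blue changes shape as it self-associates.

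Third, I will make one dilution series in each solid-free leachate and another in buffer. If they differ after blank correction, something dissolved is interfering. This is a reasoned precaution that has not itself been validated.

Fourth, for portions with normal shape and response, I will compute percent adsorbed as 100 × (C0 − Cf)/C0, where C0 is the control concentration and Cf is what remains. Only these values enter the regression.

Fifth, I will list any shifted portions as unmeasurable by this assay, document their leaching and spectra, and omit them from the ordering. Rereading at the displaced peak would assume that complexed dye absorbs like free dye. Recovering those points requires another validated method, such as chromatography with spike recovery.

If too few points survive, I'll tell her that these data cannot test the mechanism and propose a more gently oxidized series.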